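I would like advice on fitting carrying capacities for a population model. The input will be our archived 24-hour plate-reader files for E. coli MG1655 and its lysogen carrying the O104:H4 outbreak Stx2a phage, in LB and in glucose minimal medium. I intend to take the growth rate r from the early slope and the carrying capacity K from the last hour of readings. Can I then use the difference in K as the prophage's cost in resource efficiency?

Plot every well from start to finish before fitting. MG1655 is a K-12 strain, and some K-12 lysogens of this phage match their parent's doubling time in LB, then lose OD soon after growth stops. They finish at roughly 10–30% of the parent's value. Your procedure would return a normal r and a tiny K for a culture that had actually grown well past that K. A logistic curve rising to a plateau cannot represent the loss.

1. Subtract blanks and calculate final OD divided by peak OD for each well, using three replicate cultures per strain and medium.
2. If the lysogen clearly declines and the parent does not, stop treating its last readings as K. If it holds equally well, fit as usual. Decide separately for LB and glucose.
3. Obtain exponential starter and final samples, because the files alone cannot reveal the cause. If none were frozen, repeat the 24-hour triplicate curves with proper containment and collect them.
4. Boil 50 μL per sample for 10 minutes and quantify stx2a and gapA by qPCR. Compute ΔΔCt = (Ct stx2a − Ct gapA) at the end, minus the same difference in the starter. The copy ratio changes by about 2^(−ΔΔCt). This is too rough to convert into a fraction of yield lost.
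5. Describe a decline with a thousands-fold rise as a crash probably driven by phage lysis. If the ratio barely moves during a decline, check for clumps or other cell death with microscopy and colony counts.

Glucose may tell a different story. A lysogen that crashes in LB can show a modestly reduced glucose yield with no rise in the ratio, which likely reflects a separate metabolic cost.

Use the difference in K as a candidate efficiency cost where the plateau holds and the ratio stays flat. For crashing cultures, give your model the growth rate, the peak OD and a separate loss term.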